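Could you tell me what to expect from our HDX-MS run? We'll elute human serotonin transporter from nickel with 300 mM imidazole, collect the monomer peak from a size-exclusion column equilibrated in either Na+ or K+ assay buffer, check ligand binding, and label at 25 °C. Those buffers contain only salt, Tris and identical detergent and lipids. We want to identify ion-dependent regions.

When two states come from one eluate, I ask what travels with them, because a shared additive may disturb only one. Residual imidazole raises this transporter's exchange in K+ without much effect in Na+, and can imitate ion-induced flexibility.

It has to be present to do so, and your sizing column separates it from the protein before labeling.

You can therefore read the comparison in the ordinary way. Expect greater uptake in K+ in extracellular loop 3 and a short intracellular stretch of transmembrane segment 12, though not necessarily only there. Subtract Na+ from K+ for each peptide, and attribute differences that clear your replicate error to the ion swap.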